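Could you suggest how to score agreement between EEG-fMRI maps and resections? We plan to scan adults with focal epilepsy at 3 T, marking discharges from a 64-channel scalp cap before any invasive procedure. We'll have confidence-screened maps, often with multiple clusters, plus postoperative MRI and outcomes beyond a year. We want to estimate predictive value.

Reducing several clusters to one verdict can bury a strong association if patients with different prospects end up together. In intracranial recordings, a spared maximum can mean poor prospects when no cluster is removed, yet be indeterminate when a lesser one is. Experience differs among centres, so that needs checking in any implanted series.

The suspected reason is that contacts inside the head weaken nearby signal and demote the important cluster. Your patients will have only scalp electrodes during scanning. Those recordings lack that problem, and pooled scoring has worked for them.

Use the ordinary two groups. Coregister each map with the cavity, call it concordant if the strongest peak was removed or lies within 2 cm with its cluster overlapping the cavity, call it discordant otherwise, and compare Engel I–II with III–IV. Give positive and negative predictive values with confidence intervals.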